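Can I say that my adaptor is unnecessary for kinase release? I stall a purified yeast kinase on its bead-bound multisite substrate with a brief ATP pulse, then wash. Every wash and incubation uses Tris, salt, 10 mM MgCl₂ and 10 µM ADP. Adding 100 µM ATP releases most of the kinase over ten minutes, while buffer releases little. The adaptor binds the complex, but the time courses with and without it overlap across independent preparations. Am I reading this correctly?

Your buffer supplies ADP and magnesium throughout, and that makes the straightforward reading reasonable. The usual worry with a stalled complex is that nucleotide-free washing empties the active site. ATP can then enter without waiting for ADP to leave, and a regulator of that exchange appears useless. Your complex never went through such a wash, so a separate reloading step would have nothing to restore.

Go ahead with the normal analysis. Divide each kinase signal by the substrate signal on the same beads, and scale to time zero. Fit F(t) = P + (1 − P)exp(−kt) for each preparation, where k describes the speed of release and P is the fraction that resists it. Compare both values with and without adaptor, and give confidence intervals so readers can see how small an effect you could have missed.

You can then write that the adaptor is not required for ATP-dependent release in this purified system. State the temperature and both nucleotide concentrations, since the conclusion applies to those conditions.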